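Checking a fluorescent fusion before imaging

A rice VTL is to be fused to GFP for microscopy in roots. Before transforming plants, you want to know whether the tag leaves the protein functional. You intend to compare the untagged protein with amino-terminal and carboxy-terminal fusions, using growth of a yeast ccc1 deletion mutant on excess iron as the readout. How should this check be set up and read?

Choose the yeast background first, and make it DY150 Δccc1. A tag can be assessed only where the untagged protein gives visible rescue. Medicago VTL4 and VTL8 rescue partially in DY150 but not at all in BY4741, so taking whichever deletion is nearest risks making all three rice constructs look dead.

Express each version from pYES2. Spot serial fivefold dilutions onto synthetic galactose agar without uracil, both plain and supplemented with 5 mM FeSO4. Include wild type, the empty-vector mutant, Arabidopsis VIT1 and preferably one of the two Medicago proteins, because success with VIT1 does not prove sensitivity to VTLs. Count a reproducible gain over empty vector as rescue.

If nothing grows on plain agar, check the medium and transformants. If the Medicago control rescues but the untagged rice protein fails, investigate its expression and localisation. If you already have negatives from BY4741, rerun constructs and controls in both backgrounds together, from zero to more than 5 mM FeSO4, before rejecting a fusion.

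Once the untagged protein rescues, take forward the fusion that best matches it.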